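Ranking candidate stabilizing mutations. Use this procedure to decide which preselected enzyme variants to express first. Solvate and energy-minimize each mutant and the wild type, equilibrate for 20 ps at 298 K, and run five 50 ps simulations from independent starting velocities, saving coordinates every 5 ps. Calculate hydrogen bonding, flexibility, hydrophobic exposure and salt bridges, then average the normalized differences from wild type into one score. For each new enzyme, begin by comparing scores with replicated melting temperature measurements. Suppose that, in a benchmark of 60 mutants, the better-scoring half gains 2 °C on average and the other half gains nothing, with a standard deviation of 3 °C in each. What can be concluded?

With 30 mutants in each half, the standard error of the difference is 3 × √(2/30), or about 0.8 °C. Your 2 °C separation is therefore about 2.6 standard errors, with a 95% interval of roughly 0.5 to 3.5 °C. The question is whether something besides useful ranking could produce it.

One concern is the shared wild-type reference. Its short simulations could be unrepresentative, and modelled mutants may relax differently from an experimental starting structure. However, an error in the reference adds the same offset to every score and leaves the order unchanged. Likewise, an error in the wild-type melting temperature shifts both halves equally, affecting the absolute gains but cancelling from their difference.

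Errors specific to each mutant don't cancel. A 50 ps run cannot sample unfolding or slow repacking, and a poorly built side chain may stay trapped in all five runs. These errors would generally blur the ranking, though, and their cost is already included in the benchmark, because melting temperatures were measured independently. The score might partly be recognizing simple classes of mutation, such as removal of exposed hydrophobic residues. That would limit a mechanistic interpretation, but it would still help you choose among similarly preselected candidates.

Provided the score was fixed before you saw the measurements, you can conclude that it gives modest, useful enrichment for stabilizing mutations in this enzyme. Assuming roughly normal distributions, about half of the better-scoring group will gain at least 2 °C, against a quarter of the rest, and a random member of the better half will beat one from the other half about 68% of the time. Express the better scorers first, while expecting some failures among them and some good variants further down. The score doesn't predict individual melting temperatures, and repeating the benchmark for each new enzyme, as planned, is appropriate.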